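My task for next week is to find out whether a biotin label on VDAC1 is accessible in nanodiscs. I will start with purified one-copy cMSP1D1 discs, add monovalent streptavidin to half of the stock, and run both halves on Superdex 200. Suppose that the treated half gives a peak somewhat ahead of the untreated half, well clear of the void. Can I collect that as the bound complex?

I should think about whether earlier really means more protein here. That inference fails when VDAC1 copy numbers are assigned to peaks from an assembly reaction. In cMSP1D1 with DMPC/DMPG, discs holding two barrels run behind discs holding one, close to the mostly one-barrel discs formed by the smaller cMSP1D1ΔH5. Sorting out unfamiliar peaks of that kind takes a count of the copies in each.

My discs, though, will be assembled and purified before the streptavidin goes in. Both halves come from one stock, with the same scaffold, lipid and occupancy. Streptavidin attaches outside the membrane and increases the particle's hydrodynamic size, and its single binding site cannot bridge discs. An earlier peak is exactly what binding should give, whatever explains the behavior of two-barrel discs. I have no need to count barrels again.

I will run the halves in the same buffer at the same flow rate, overlay the traces, and do my normal gel of the fractions. I will collect the shifted peak as the streptavidin complex and report the label as accessible.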